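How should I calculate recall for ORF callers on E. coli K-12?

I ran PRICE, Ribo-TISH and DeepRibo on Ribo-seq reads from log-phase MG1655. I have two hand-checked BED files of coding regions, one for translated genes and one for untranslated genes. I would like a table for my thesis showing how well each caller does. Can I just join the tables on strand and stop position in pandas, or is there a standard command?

Joining on the stop is what people usually do, but it gives a 20-codon tail the same credit as the complete 400-codon gene. That matters with your callers, because Ribo-TISH and PRICE often output little nested ORFs on bacterial reads, and the in-frame ones all use the host gene's stop.

Make the match depend on length in both directions:

```
for t in 0.01 0.7 0.9; do
  bedtools intersect -u -s -f "$t" -r -a positives.bed -b caller.bed | wc -l
done
```

Divide each count by your number of positives. The `-f` option excludes calls that are too short, `-r` excludes those that are too long, `-s` enforces strand, and `-u` prevents double counting.

Use 0.7 as your headline figure, bearing in mind that it is a rule of thumb, and print the other two alongside. I would expect DeepRibo to change little, but check. For any caller whose recall plunges after 0.01, look at the lost genes in IGV for fragments or neighboring calls. You can keep your stop join as an extra frame requirement.

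Finally, run the same command on your negatives. The unmatched fraction is specificity, which exposes a program that calls nearly everything.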